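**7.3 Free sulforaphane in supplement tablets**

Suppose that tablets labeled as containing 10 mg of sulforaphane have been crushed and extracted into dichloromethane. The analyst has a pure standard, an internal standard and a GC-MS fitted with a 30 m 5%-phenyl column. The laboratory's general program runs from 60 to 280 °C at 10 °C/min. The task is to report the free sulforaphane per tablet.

Interrupt that program with a 150 °C hold lasting until sulforaphane is off the column. Minutes in a hotter column can convert it to 3-butenyl isothiocyanate, however cool the inlet. Brief heating matters little, so use a 225 °C inlet, split 20:1, and a 250–290 °C transfer line.

Plot m/z 113 across the standard's entire chromatogram. Column breakdown produces a hump preceding sulforaphane, which inspecting only the product's early peak would miss. Evidence for shorter columns is limited, so accept faster programs only if they show no hump and preserve the response relative to the internal standard.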